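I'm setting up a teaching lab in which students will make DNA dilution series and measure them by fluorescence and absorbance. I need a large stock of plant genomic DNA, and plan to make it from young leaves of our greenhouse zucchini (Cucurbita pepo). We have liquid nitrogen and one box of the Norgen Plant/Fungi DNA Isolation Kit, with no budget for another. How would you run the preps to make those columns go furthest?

Your biggest saving will come from skipping the 65°C incubation. Zucchini is a squash, and young squash leaves give around three times as much DNA with this kit when lysed at room temperature. Following the printed method would take about three columns to collect what one could supply.

1. Pick young leaves, freeze them and grind them to a fine powder.
2. Weigh out portions within the kit's limit, without letting them thaw.
3. Add the lysis reagents as directed, mix, and hold at about 25°C for 10 minutes.
4. Carry out every later step, through to elution, in the normal way.
5. Quantify each eluate by fluorescence and run a little on a gel. Omitting the heat causes no extra visible degradation.
6. Pool the eluates, then record the stock's concentration and absorbance ratios. Tell the students that A260/A230 can rise with DNA concentration, so a higher value need not mean less contamination.

Young tomato, melon or watermelon leaves can be treated the same way, though the improvement is nearer one and a half times. Keep the heat if you turn to a grass or borrow a Qiagen DNeasy kit. With mature leaves or anything else unproven, divide six to ten frozen powders into equal masses, lyse for 10 minutes at each temperature, and elute in matching volumes. Compare fluorometric yields and ratios, and switch only if the unheated halves reliably do as well or better.

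Why would less heat give more DNA? Nobody has pinned that down. Heating might dissolve more mucilage and other polysaccharides that hinder binding to the column, or DNA might be lost from hot lysates before it reaches the binding step. The yield gain in squash holds whatever the explanation, so make your class stock with 10 minutes of lysis at about 25°C.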